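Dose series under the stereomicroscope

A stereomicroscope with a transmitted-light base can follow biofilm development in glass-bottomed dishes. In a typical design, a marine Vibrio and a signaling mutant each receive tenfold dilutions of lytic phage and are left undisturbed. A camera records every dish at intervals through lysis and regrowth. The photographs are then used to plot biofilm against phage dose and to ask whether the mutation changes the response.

Include a strain unable to synthesize matrix at every phage dose, including zero, and calibrate object detection on its photographs. Anything it forms is matrix-independent. Where lysis is extensive, such cells can assemble into broad clumps that wild type lacks, and a signaling mutant may do likewise. Simply totaling dark pixels can therefore give the mutant a convincing dose response even when it makes hardly any biofilm.

Outline objects with a common threshold and convert their areas to square millimeters, keeping the zoom fixed. Across doses and times, find a boundary below the control's clumps but above full-grown wild-type colonies. Discard larger objects from every dish, log them separately, and integrate inverted intensity over the rest.

Validate the boundary on additional dishes. Infected controls should yield almost nothing, merged wild-type colonies should still count, and small boundary changes should leave the conclusion intact. A matrix reporter supplies independent confirmation. This approach rests on one species and one phage, so filter only if the control shows clumping, and label matrix when size cannot separate the structures.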